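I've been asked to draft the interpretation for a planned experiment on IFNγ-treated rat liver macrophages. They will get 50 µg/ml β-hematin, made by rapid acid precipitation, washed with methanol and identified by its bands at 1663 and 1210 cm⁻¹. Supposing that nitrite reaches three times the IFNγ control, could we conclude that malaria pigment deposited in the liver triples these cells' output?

That sentence would transfer a number from an artificial particle to a natural one on the strength of shared chemistry. But a particle's activity can also depend on its dimensions and its coating, and both come from its history.

Our precipitation favors nanocrystal aggregates, and those bands appear at any size. In a mouse macrophage line, such aggregates give roughly a tripling where parasite-sized synthetic crystals give a doubling, probably through their greater surface per mass. I'd suspect similar inflation here, though these are rat cells, and in mouse liver some genes respond more to the larger crystals. Meanwhile, our material lacks the lipids of natural pigment, which on thin evidence can be the stronger stimulus. The claim could be wrong in either direction.

We could conclude only that this batch triples nitrite. To say more, we must fix the crystal size and test the real thing. I'll recommend a batch acidified dropwise over 20 minutes with stirring, annealed at 70°C for 18 hours, and confirmed as 0.8–1.0 µm by scanning electron microscopy. It should go on the rat cells beside both the rapid batch and natural pigment, all at equal heme doses.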